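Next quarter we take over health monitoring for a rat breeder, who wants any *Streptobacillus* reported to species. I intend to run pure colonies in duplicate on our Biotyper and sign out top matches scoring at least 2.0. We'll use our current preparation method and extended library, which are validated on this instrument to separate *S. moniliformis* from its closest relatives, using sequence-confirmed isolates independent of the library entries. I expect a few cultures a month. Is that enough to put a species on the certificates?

It is enough in your laboratory. The concern with this genus arises when a library holds only *S. moniliformis*. A sister species can then score as highly as a true member, and supposedly specific PCRs can back up the wrong name. Such a laboratory should report "*Streptobacillus* sp." until 16S and a tree of *groEL*, *recA* and *gyrB* confirm the species.

What decides your case is the validation. Extra library entries alone wouldn't be enough, as adding spectra isn't a proven remedy. Another laboratory's success wouldn't do either, since results differ from site to site and each must check its own system. You have done that with the closest relatives, on your instrument, using isolates that didn't supply the reference spectra.

I would run the work this way:

1. Confirm that the software is searching the validated library, and note its version on the worksheet.
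2. Calibrate and run your normal controls, so that you can recognize an instrument or preparation fault.
3. Prepare duplicate spots from fresh, pure growth, using the conditions that your validation covers.
4. Accept the species when both spots give the same top match at 2.0 or above and meet your usual acceptance rules.
5. Repeat weak or conflicting spots, and send any isolate that remains unresolved for sequencing. A poor score doesn't rule out *Streptobacillus*.
6. State the identification method on the certificate, and keep the validation record with the contract file.

If you later change the library or preparation method, rerun your independent, confirmed isolates to see that the separation still holds. For this contract, routine sequencing would add cost and delay to answer a question you have already dealt with. Sign out the species from the Biotyper as you planned.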